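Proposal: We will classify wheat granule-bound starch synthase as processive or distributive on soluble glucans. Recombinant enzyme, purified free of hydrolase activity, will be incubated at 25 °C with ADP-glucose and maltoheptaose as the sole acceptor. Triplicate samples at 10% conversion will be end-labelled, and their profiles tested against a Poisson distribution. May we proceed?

Review: Stray amylase is the usual concern with chain-length profiles, but your preparation excludes it.

What remains untested is whether one substrate can speak for all those made from it. If an addition improves a molecule as a substrate, the molecules that start first pull ahead, producing a tail even when the enzyme dissociates after every step.

The barley counterpart gives reason to suspect this. It looks distributive on short chains and accumulates those of seven residues, then becomes nearly threefold faster and apparently processive at eight. The cause is unknown, so wheat may switch there, elsewhere or nowhere. With the same boundary, your test would overstate processivity. With a later one, it could miss it.

I would first screen every available length by coupled ADP detection, with 10 mM acceptor and 1 mM ADP-glucose. Choose an acceptor at or above any jump, provisionally eight to ten residues, and follow it beside maltotriose from a few percent conversion up to donor depletion. Replace Poisson with a distributive model using wheat's own rates, measured at subsaturating acceptor. Compare both profiles with it at equal glucose incorporation, and give a separate classification for each length.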